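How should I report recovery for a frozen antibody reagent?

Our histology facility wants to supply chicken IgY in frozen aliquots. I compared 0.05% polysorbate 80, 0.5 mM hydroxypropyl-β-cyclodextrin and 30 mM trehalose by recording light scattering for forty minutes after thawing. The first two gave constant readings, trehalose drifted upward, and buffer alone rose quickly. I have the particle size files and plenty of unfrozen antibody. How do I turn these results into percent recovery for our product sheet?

Post-thaw scattering mostly reports the largest particles, and only after freezing has done its damage. Constant readings can come from intact IgY or from precipitated IgY whose aggregates have stopped enlarging. Your traces therefore cannot establish even partial recovery.

Your low doses might work, as both additives help some proteins at these levels. However, dilute cyclodextrin can also steady a signal while saving almost nothing. Low-dose findings vary between labs for untested reasons, so check as follows.

First, freeze a wider series at your actual antibody concentration, including buffer alone. Run trehalose and cyclodextrin from well under 1 mM into the tens or hundreds of millimolar, far past where the drift disappears. Test polysorbate 80 only around 0.025–0.1%, or about 0.2–0.8 mM.

Second, make the deciding measurement. Centrifuge the thawed samples and compare the remaining protein absorbance, A, with that of never-frozen antibody, A₀, using matching blanks. Loss is 1 − A/A₀, and soluble recovery is 100 × A/A₀ percent. Pick a formulation with zero loss, even if it was not your scattering favorite. State the spin conditions, because a microcentrifuge may clear less than an ultracentrifuge.

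Third, summarize aggregate growth by fitting initial slopes to v/v₀ = 1/[1 + (L/L₅₀)^h]. Here v₀ is the slope without additive, L is concentration and h is steepness. L₅₀ halves the slope and should never be quoted as a protective dose.

Fourth, open the earliest size files. Unchanging radii around a micron reveal aggregates that were there from the outset. Number weighting can hide them behind the many small particles.

Fifth, compare the surviving IgY with fresh material. Sedimentation velocity can reveal small associates, while calorimetry or circular dichroism can reveal lost folding.

Label your figure "soluble recovery," and confirm binding with a separate staining test.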